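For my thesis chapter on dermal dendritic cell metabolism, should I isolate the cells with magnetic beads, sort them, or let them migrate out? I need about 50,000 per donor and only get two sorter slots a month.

I'd use magnetic beads on freshly digested dermis, and save your sorter slots for confirming the main result in a few donors. Beads let you work whenever skin arrives and are generally gentler than sorting. Migration is the weakest choice for baseline metabolism, because the cells mature and adapt to the medium during their one to three days in culture.

Assuming this is human skin, cut it at about 0.5 mm and remove the epidermis after 60 to 90 minutes in roughly 1 U/ml dispase at 37°C, since Langerhans cells also express CD1c. Mince the dermis and digest it in about 1 mg/ml collagenase IV with 50 µg/ml DNase I. Compare four hours with overnight in a pilot, as longer digestion gives more cells but also more maturation. Filter, remove dead cells, block Fc receptors and select for CD1c over two successive columns. Start with 50 to 100 square centimetres if you can, then scale to your yield.

Check each preparation for viability, CD45, HLA-DR, CD1c, CD14 and CD83, aiming for about 90% purity. Macrophages and fibroblasts can distort bulk metabolic measurements, so add a CD14 depletion first if macrophages persist, accepting that you'll also lose the CD14+CD1c+ dendritic cells. Rest the cells for an hour or two before functional assays, and keep timings identical between donors.

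Sorting is better if you need cDC1s, separate subsets or higher purity than the beads deliver. Pre-enrich for CD45 and use a 100 µm nozzle at low pressure. Freezing digests lets you batch donors into one slot, but compare fresh and frozen cells first. Choose migration if mature, migratory cells are themselves your subject. If you compare fresh and migrated CD14+ cells, sort CD14+CD1c+ from both, since the CD1c-negative macrophages tend to stay in healthy dermis and their absence can mimic a metabolic change. This may not hold everywhere, so check by staining the emigrants and a digest of the leftover dermis.

Bear in mind that 50,000 cells fills only about one Seahorse well. If you mainly want to know their dependence on glycolysis versus mitochondria, consider SCENITH, a flow assay that works on the mixed digest. It gives results for each subset and could spare you the isolation altogether.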